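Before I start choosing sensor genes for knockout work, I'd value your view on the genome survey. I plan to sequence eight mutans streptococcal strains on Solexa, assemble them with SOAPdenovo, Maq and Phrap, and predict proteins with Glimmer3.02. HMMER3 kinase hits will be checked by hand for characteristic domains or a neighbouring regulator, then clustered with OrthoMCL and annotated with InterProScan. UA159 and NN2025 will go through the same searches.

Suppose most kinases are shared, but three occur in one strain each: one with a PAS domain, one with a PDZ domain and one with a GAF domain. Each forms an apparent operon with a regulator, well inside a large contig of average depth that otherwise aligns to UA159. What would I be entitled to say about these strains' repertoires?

The PDZ protein deserves a second look, because that domain is unusual in a histidine kinase and common in animal proteins, and handling, reagents or a shared sequencing run can introduce foreign DNA. However, bacteria have PDZ domains too, notably in HtrA proteases. Stray DNA would usually assemble into separate contigs at atypical depth, and an occasional ligation chimera would have little read support. To explain your result, it would need two well-covered false joins into streptococcal sequence and a plausible partner regulator. That is very unlikely for any of the three genes.

Absence from the other strains is slightly less secure, since an assembly gap or a missed Glimmer call can hide a gene, and OrthoMCL can split divergent orthologues. But the same gene would have to be missed repeatedly to make a widespread kinase look unique, and your recovery of the shared kinases argues against that. A translated search of the assemblies and mapping each strain's reads to the three loci would expose an isolated miss using data you already have.

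You would be entitled to say that these strains share a largely conserved core of predicted histidine kinases, with a small accessory set that includes three putative two-component systems, each found in only one of the genomes examined. I would treat all three, including the PDZ kinase, as real genes of their host strains. The survey would not establish their expression, the signals they sense, whether each phosphorylates its neighbouring regulator, or whether the pattern arose by gain or loss. They are reasonable knockout candidates in the strains that carry them, while the shared kinases are the better choice for studying functions common to the group.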